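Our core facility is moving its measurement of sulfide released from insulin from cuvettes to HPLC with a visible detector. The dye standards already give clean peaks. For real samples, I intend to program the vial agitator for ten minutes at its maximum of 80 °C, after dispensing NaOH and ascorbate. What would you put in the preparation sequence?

A better detector cannot restore yield lost in the vial. Remove the ascorbate addition, since base liberates protein sulfide without it and it can severely depress recovery in NaOH at your temperature. Dispense only trisodium phosphate (0.2 M final, for better precision than NaOH), SDS (0.12 M) and zinc acetate (roughly 40 mM), then seal and heat. Extend the agitation to 60 minutes. That is just a starting value for insulin, so run shorter and longer vials and choose a time where the dye peak from the washed pellet stops growing.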